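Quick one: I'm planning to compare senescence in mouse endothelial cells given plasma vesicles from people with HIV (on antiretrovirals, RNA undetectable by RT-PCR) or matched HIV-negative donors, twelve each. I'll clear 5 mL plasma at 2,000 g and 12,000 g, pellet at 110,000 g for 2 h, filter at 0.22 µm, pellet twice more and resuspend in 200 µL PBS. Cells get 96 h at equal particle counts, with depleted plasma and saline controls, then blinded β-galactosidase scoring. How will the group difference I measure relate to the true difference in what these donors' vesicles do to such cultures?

HIV virions are roughly 120 nm across, so they would pass your filter and pellet with the vesicles, which made me consider whether virus could contribute. Undetectable RNA usually means fewer than 20–50 copies per mL, though. At two copies per virion, 5 mL holds at most about 125 virions, among very roughly a billion recovered particles. Pelleting concentrates both together, so virus remains around one particle in ten million or fewer. It can't multiply in mouse endothelial cells, and that few virions carry far too little protein to drive senescence across a culture. Any viral protein carried by the vesicles themselves is part of what you want to measure.

Both groups also share the same processing, dose and blinded scoring, and the depleted plasma shows whether activity remains in the soluble fraction. Your measured difference should therefore be a fair estimate of the true difference in how these vesicles affect β-galactosidase positivity, particle for particle, within the ordinary sampling uncertainty of twelve donors per group.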